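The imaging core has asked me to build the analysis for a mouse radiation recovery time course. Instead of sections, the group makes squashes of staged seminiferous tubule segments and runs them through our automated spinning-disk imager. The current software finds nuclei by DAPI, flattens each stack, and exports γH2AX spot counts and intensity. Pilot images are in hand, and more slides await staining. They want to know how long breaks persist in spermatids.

Each exported number arises from whatever fluorescence falls within a flattened nuclear outline. A squashed spermatid generally keeps its acrosome against the nucleus, so any antibody bound there gets counted and could resemble unrepaired damage.

Anti-γH2AX may cross-react with developing acrosomes, but support is slight, and other labs find no such signal in round spermatids. I have to test our preparation. Dropping the primary would erase true and false signal together, while bright sex bodies would merely confirm binding to the right target.

The essential addition is an acrosome channel. I will request peanut agglutinin at about 5 µg/mL alongside γH2AX and DAPI, with well-separated dyes, sequential exposures and single-stain slides. I will turn off flattening, space the planes about 0.3 µm apart, and review them individually and in orthogonal views.

Next I will go through untreated segments of every stage, looking for γH2AX that copies the granule, cap or ridge. Stages without overlap keep their full DAPI mask. For stages with overlap, the software will subtract an acrosome mask dilated by this instrument's measured blur, with more allowance in depth.

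A round spermatid will count as positive only when a focus falls in its scoring region. My initial threshold will be twice the nucleoplasmic background over two planes, tuned on untreated and irradiated material. Cells whose signals cannot be separated will be flagged as unscorable. For elongating cells, I will export mean intensity minus background and match steps across time points, since steps 9–12 or so carry γH2AX naturally.

Any masking needs validation here, so I will tabulate each animal with no exclusion, the chosen margin and a larger one, and give excluded volume and unscorable counts per group. Persistence that disappears under the mask may be acrosomal. With or without masking, lingering damage needs confirmation by a second, independent γH2AX antibody and TUNEL.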